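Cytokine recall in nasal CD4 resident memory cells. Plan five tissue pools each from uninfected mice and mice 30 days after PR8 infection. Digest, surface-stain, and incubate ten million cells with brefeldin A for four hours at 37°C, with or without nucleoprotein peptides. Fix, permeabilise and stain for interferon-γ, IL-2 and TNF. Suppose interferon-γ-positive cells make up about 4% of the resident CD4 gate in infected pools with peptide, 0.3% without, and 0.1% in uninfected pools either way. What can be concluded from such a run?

The informative number is the 0.3% in infected pools without peptide. Nasal tissue at day 30 could retain some inflammation or antigen, and cytokines such as IL-12 and IL-18 can induce interferon-γ in memory cells without peptide recognition. However, those wells contain the same digest and spend the same four hours in brefeldin A, so they already measure that background. It is only about 0.2 percentage points above the uninfected level, whereas adding peptide raises the frequency roughly thirteenfold. The unchanged 0.1% in uninfected pools also argues against nonspecific stimulation by the peptide preparation.

If the five pools agree, we can conclude that PR8 infection leaves nucleoprotein-specific CD4 cells of resident phenotype in the nasal tissue, capable of rapid interferon-γ recall. Subtracting the paired background gives about 3.7% of the gate. This is a lower bound on influenza-specific cells, since it counts only those that recognise these peptides and make this cytokine. Report the corrected value for each pool, along with IL-2 and TNF co-expression among the responders.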